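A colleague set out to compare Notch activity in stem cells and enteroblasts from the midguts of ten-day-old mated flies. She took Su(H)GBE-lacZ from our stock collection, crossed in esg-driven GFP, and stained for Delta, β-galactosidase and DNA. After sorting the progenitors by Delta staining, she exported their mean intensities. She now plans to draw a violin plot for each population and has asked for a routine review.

**Review:** The cell classification is sound, but the experiment needs repeating with E(spl)mβ-lacZ. Su(H)GBE-lacZ identifies enteroblasts well, yet misses the low Notch activity of stem cells. Her stem cell violin would largely display staining noise and invite the mistaken conclusion that the pathway is off. Brighter imaging is unlikely to rescue it. With mβ, she should generally see faint stem cells beside much brighter enteroblasts.

The repeat needs reporter-free guts and reporter guts depleted of Notch. She can drive RNAi with esg-Gal4 under temperature-sensitive Gal80, transferring adults from 18°C to 29°C for up to a week, with controls matched for temperature and reporter dosage.

She should measure within eroded three-dimensional masks, subtract the median of corresponding reporter-free cells from each mean, and plot without a cutoff. The faint signal is credible if knockdown essentially abolishes it and if it appears in normal stem cells with no bright neighbour. Her caption should avoid a fold difference in activity, since the reporter has not been shown to respond linearly.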